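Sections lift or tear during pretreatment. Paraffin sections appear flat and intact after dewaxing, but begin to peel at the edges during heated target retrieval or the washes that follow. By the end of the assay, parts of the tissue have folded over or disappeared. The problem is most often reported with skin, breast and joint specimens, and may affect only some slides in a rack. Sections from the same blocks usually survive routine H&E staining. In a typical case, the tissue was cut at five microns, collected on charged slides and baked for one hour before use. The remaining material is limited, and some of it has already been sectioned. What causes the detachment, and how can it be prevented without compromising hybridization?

The likeliest cause is weak adhesion of fatty or collagen-rich tissue, exposed by near-boiling retrieval. Collagen and cartilage shrink and pull away when heated, while fat offers little contact with the glass. H&E never applies that stress. Water trapped under the section, poor slide lots and vigorous boiling make it worse and explain differences within a rack.

For sections already cut, extend baking at 60°C to two hours, then add 30 minutes at 60°C after dewaxing and the ethanol steps. Retrieve in a steamer or bath with no bubbling, keeping the usual time at first, typically 15 minutes. After the water and ethanol rinses, dry at 60°C for another 15 to 30 minutes before protease. Lower slides slowly into washes and never direct liquid at the tissue. These changes generally cost little signal.

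If lifting continues, shorten retrieval to 10 minutes or lower it to about 90 to 95°C, bearing in mind that this can reduce probe access. For bone and cartilage, ACD's custom pretreatment reagent is a useful fallback that avoids boiling. Reduce protease only if the nuclei look digested, since the peeling starts before that step.

For new sections, use fresh Superfrost Plus slides, or Superfrost Plus Gold if your platform allows. Cut at four to five microns with a new blade, float on clean distilled water at about 40°C without adhesives, and dry upright overnight before baking.

The pattern of losses helps identify the cause. Failures that follow a slide box or cutting session suggest adhesion or drying, while those following rack position suggest bubbling. Failures confined to one block, especially a soft or greasy one, suggest poor fixation or processing, and another block is the best remedy.

Before risking scarce sections, try the revised method on expendable tissue of the same type with positive and negative control probes, such as PPIB and dapB. Choose the gentlest conditions that retain the positive signal with a clean negative.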